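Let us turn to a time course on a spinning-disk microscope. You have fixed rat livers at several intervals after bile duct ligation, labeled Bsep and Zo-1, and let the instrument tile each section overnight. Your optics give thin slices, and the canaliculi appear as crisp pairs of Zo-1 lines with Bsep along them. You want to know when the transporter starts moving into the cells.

Read Bsep on those paired lines, choosing crossings where both are equally bright. Add up a 0.5 µm window centered on each. Then divide by the summed cytoplasmic signal from the next 0.5 µm outward and a deeper 1 µm window on both sides. Watch for that ratio to fall.

Why ignore the inviting space between the lines? Your slice may hit microvilli or just lumen there, which is probably why central measurements can hide a change. On this instrument, check first that a sample with known retrieval scores lower.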